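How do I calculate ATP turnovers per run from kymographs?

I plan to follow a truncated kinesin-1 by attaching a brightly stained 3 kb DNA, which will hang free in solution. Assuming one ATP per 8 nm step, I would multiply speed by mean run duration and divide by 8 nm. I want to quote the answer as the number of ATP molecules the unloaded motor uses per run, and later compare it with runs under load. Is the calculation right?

You could overstate the bare motor's turnovers by about half. That is roughly how much free 3 kb DNA prolongs runs in at least one truncated kinesin-1, though the magnitude is not pinned down.

Give the motor its own color, and record it with and without DNA in the same movies. Fit both mean durations using one minimum duration, then apply your formula with each group's own speed. Unless the bootstrapped duration ratio is narrowly around 1, publish two estimates of turnovers per observed run, and compare your loaded runs with each.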